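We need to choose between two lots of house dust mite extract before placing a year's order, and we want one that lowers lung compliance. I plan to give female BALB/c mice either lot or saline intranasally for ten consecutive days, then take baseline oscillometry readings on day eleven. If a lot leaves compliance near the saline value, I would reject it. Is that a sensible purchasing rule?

Base the purchase on full-range compliance, measured from degassed lungs. With your mice and schedule, expect that to drop by about a third while oscillometry barely moves, so your rule could reject perfectly good extract. Loops starting from air-filled lungs show only a slight drop, even at the same peak pressure.

On day eleven, finish your other mechanics, then degas by oxygen absorption under deep anesthesia, a terminal step. Inflate to 40 cmH₂O and deflate to −10 cmH₂O. Compare each lot with saline, and record your acceptance criterion specifically as "lowers full-range compliance."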